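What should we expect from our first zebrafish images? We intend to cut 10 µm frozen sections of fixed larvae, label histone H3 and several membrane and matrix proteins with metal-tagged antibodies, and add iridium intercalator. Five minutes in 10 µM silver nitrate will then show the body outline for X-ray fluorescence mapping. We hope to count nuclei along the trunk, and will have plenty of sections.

Your forecast depends on how two stains behave when they share a specimen, which cannot be read from their spectra. If they come out of solution together, the resulting particles light up both channels, even while each stain also marks its proper target.

You might therefore see a convincing body outline, along with extra iridium spots that inflate the trunk counts and a positive silver-iridium correlation across cells.

In paraffin sections of fixed cells, silver nitrate following iridium intercalator can form flakes of both metals at your concentration and time. The cause is unknown, so for frozen fish sections this is a suspicion, and I cannot predict its size. I would leave silver out and average your well-stained membrane and matrix channels, each scaled from zero to one, to get the outline.

If you must have silver, first give spare sections iridium alone, silver alone and both. Wash with water before the silver and start near 10 µM, though neither measure is a proven fix. Overlay the channels, and check that iridium tracks histone H3. Accept the pairing only if there are no flakes and the nuclear pattern matches that with iridium alone.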